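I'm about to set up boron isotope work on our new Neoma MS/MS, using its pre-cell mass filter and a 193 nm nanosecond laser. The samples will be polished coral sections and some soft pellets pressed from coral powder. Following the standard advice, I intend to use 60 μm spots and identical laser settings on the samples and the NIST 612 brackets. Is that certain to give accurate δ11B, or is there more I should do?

Your soft pellets are what catch my eye, since they may ablate much faster than the sections and need their own accuracy check. Otherwise, expect your plan to work. Matching beams and settings avoids the rise in δ11B that this kind of system gives when the carbonate beam is wider than the glass beam. Individual units and tuning can differ, so commission yours in this order.

1. Keep both beams at 60 μm, and never more than 10 μm apart. About 4.5 J/cm² and 12 Hz on both is a good starting point.
2. Keep the pre-cell filter in use. Without it, scattered Ca and Ar ions can bias Faraday-cup readings even with matched beams.
3. Look at the 11B signal. From about 40 mV, reproducibility is typically better than 1‰. If you are short, enlarge both beams together up to 80 μm, and verify accuracy before going beyond that.
4. With the glass fixed at 60 μm, run interleaved triplicates of a homogeneous, boron-rich carbonate standard at half, equal and double the area, or roughly 42, 60 and 85 μm. Expect the widest to read high, although Neptune experience or a plasma-loading model would suggest low. The smallest should show no detectable bias, though its poorer precision could conceal a slight one.
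5. Compare all three means with the accepted δ11B. Subtracting the 60 μm result would make your chosen size look perfect by definition.
6. For the pellets, measure a carbonate standard that ablates about as fast as they do, again with matched beams. Shrinking the sample beam to match ablated mass helps with a fast-ablating pellet on a Neptune, but it needn't be your default here.

Start on the sections once the matched-beam standard agrees with its accepted value within uncertainty, and add the pellets when their own standard passes too.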